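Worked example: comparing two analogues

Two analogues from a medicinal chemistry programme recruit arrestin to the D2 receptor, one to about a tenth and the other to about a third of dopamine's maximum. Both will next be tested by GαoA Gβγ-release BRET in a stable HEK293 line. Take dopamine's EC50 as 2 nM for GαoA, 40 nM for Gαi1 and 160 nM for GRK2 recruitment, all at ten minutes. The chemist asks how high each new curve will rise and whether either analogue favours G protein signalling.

The telling detail is dopamine's eightyfold greater potency at GαoA than at GRK2. It implies that a small fraction of active receptors can saturate the sensor. Predict 95-100% for both analogues. Scaling their arrestin maxima up to, say, 40% and 70% preserves a gap that this much amplification is likely to erase.

Measure up to roughly 10 µM without fixing the upper asymptote, since equally tall curves may have very different midpoints. Experience elsewhere is mixed, and lower expression or earlier reads may restore partial responses. Verify the prediction by checking whether aripiprazole matches dopamine. If so, turn to Gαi1 or arrestin to separate the analogues by efficacy.

To address pathway preference, fit all agonists together within each assay:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A denotes concentration, τ efficacy and KA the functional dissociation constant, while the system maximum Em and slope n are shared. Subtract dopamine's log(τ/KA) from each analogue's, and report bias only when the remainders differ significantly between pathways. Check any GαoA preference against Gαi1.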